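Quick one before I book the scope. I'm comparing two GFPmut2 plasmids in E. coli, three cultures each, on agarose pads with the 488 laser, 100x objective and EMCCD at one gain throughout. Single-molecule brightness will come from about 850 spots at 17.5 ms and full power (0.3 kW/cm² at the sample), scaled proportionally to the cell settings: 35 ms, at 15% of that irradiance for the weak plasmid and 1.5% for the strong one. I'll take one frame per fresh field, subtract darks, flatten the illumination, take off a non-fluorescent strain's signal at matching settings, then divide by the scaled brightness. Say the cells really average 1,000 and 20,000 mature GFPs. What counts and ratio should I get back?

We're calibrating at higher irradiance than we use on cells, so let's check whether a GFP emits proportionally in both. At 0.3 kW/cm², we get roughly 150,000 excitations per second. With a 3 ns lifetime, that leaves about 0.05% excited, far from saturation. Each calibration frame delivers roughly 2,600 excitations, against the order of 100,000 a GFP survives, so bleaching costs a few percent. Blinking could dim the standard somewhat more, but should be modest at this power. The cells receive only 30% and 3% of that dose, on fresh fields.

Next, we compare spots with whole cells. Missing dim spots raises the standard, while clipping their tails lowers it. That error cancels in the ratio but stays in the counts. Still, a cell only about a micron thick loses little light from a generous integration region, so we'd expect perhaps 10–20%, rather than a severalfold error.

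Could the camera respond differently? The cells give 300 and 600 calibration-molecule equivalents, spread over many pixels. At one gain, those similar signals should be treated alike.

We should get back about 1,000 and 20,000 mature GFPs per cell, each within roughly 20%, and a ratio close to 20. Book the scope.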